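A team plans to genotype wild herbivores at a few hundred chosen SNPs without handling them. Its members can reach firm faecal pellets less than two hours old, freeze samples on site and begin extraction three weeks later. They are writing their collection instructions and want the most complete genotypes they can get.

**1. What should collectors do with each pellet?**

They should promptly shake it, intact, in a wide, capped tube containing the kit's starting lysis buffer, such as 800 µL of CD1 for PowerFecal Pro. They then discard the pellet, keep the wash cold and freeze it quickly at −20°C. The liquid stays frozen until it enters the kit's first step, within a month.

**2. Why not freeze the pellet for shaving, or simply soak it?**

Although host cells sit on the surface, either approach can cost half the loci or more. Shaking in buffer before freezing can give nearly as many calls as tissue. Swabbing or ethanol storage is an intermediate fallback, though swabs occasionally fail badly.

**3. How can the team tell whether it works for their animals?**

Evidence covers just one species, climate and kit, so they should run a pilot and standardise the shaking. They should calculate uncalled loci divided by panel loci per sample, inspect the worst samples and the pass rate, and confirm that replicate pellets agree.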